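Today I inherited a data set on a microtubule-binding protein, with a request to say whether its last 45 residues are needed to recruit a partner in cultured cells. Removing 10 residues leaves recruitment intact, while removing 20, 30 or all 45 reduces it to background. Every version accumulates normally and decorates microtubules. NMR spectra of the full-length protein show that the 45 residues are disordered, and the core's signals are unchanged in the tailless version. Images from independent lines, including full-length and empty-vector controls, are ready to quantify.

First I need to place each cut on the structure, since that decides how far I can trust a loss of function. Truncations can mislead when they end inside a fold. The piece left behind may misfold or inhibit the rest, so several constructs fail for one artificial reason, and activity may return when the whole region is removed.

Here the NMR shows that the tail has no fold to break. The longest deletion also leaves none of it behind, and the core keeps its structure. I can take the ordinary reading, and I have no reason to cut deeper in search of recovery.

My plan is as follows.

1. I will measure partner signal on microtubules in each line, subtract local background and compare cells expressing similar amounts of the construct.
2. I will convert the measurements to percent of wild type, using 100 × (truncation − empty vector)/(full length − empty vector).
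3. I will plot those values against the number of residues removed, showing the independent lines separately so that their agreement is visible.
4. I will put the blots, microtubule localization and spectra beside the plot, since they show that the shortened protein is present and its core is intact.
5. I will report that the tail is required for recruitment in these cells, and that its last 10 residues are dispensable in this assay.

The drop between the 10-residue and 20-residue deletions suggests that something important lies in or overlaps that interval. If the group wants finer mapping, I will propose short alanine substitutions at conserved positions there, made in the full-length protein. These data do not tell me whether the tail binds the partner directly or what it does in an animal, but they answer the question I was given. I can start the figure today.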